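Choosing a bin width for ICA on targeted spatial transcriptomics

In at least one mouse brain section imaged with a panel of a few hundred genes, independent component analysis (ICA) gives many more single-gene components with 10 µm square bins than with wider ones. Nearly a third of components have just one contributor gene at 10 µm, against about a tenth at 20 µm and fewer at 40 µm. A contributor is a gene with an absolute loading z-score of at least 3. Cell-sized bins are the natural choice for finding cell types, but here they spend many components on individual genes instead of multigene signatures. Clustering and interpretability reportedly suffer at 10 µm too, while most widths from 20 to 90 µm remain usable.

For similar data, start with 40 µm bins. These still recover scattered cell types, including microglia, astrocytes and endothelial cells, as well as anatomical regions. They cost spatial detail, and short contributor lists can still make interpretation imprecise. Most of the drop in single-gene components comes by 20 µm, and it is unproven that 40 µm is optimal or identifies cell types more accurately.

One unproven explanation is that small bins hold too few cells and transcripts. They could instead be resolving real patterns of individual genes, such as transcripts concentrated in cell bodies or processes.

A workable recipe is to drop bins with fewer than five transcripts, apply sctransform to all genes and compute 100 FastICA components. Orient each so that its most extreme weight is positive, and keep those with kurtosis above 3. Annotate them from their genes and maps, discard uninterpretable ones and cluster on the rest.

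If you need finer detail, run identical ICA and clustering on one section at 10, 20 and 40 µm. Count single-gene components, but judge by whether the scattered cell types you expect keep several coherent markers and the clusters remain interpretable. The count alone is an unproven guide to cell-type recovery. If markers and clusters both hold up in small bins, use those bins. If either breaks up, use the smallest width that preserves both.

Binned ICA also recovers immune and stromal signatures at 24 µm in lung tumors with a panel of about a thousand genes. Whole-transcriptome Slide-seqV2 data from mouse hippocampus remain interpretable at 10 µm, so that width is not always too small. For other tissues or panels, run the comparison before settling on a width. For a brain panel of a few hundred genes, use 40 µm unless you need more detail and your expected signatures and clusters survive in smaller bins.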